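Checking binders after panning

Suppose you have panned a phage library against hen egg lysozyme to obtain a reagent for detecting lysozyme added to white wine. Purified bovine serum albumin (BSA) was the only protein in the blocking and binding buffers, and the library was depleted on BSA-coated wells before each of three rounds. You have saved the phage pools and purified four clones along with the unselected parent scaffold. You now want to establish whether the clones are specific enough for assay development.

The choice of controls depends partly on the blocker. When it contains a relative of the target, clones that bind both proteins can survive depletion, so the purified relative must be titrated. This applies to lysozyme panned in milk, which contains α-lactalbumin, a protein with the same fold.

Here the only blocking protein was BSA, which is unrelated to lysozyme in both sequence and fold. The blocker supplied no homologue, and the ordinary panel is appropriate.

1. Compare lysozyme-coated and BSA-only wells by phage ELISA for each saved pool. Look for a rising target signal over a low background.
2. Titrate each purified clone against lysozyme. For binders near the micromolar range, use twofold steps from about 0.08 to 10 µM, extending downward if the responses saturate.
3. Test BSA at the top concentration, since the library encountered it in every round.
4. Test cytochrome c at the same concentration. It is positively charged like lysozyme, so it helps to reveal binding driven by charge alone.
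5. Run the parent scaffold against the same panel to establish whether binding was acquired during selection.
6. Consider relatives of the target in the intended samples. Grapes and yeast contribute no member of this lysozyme family, so wine made without other animal-derived additives calls for no extra homologue. Check matrix effects with lysozyme-free and spiked wine.
7. Fit every clone with the same model and report the assay orientation. Treat any Kd above the highest tested concentration as approximate, and describe affinities as apparent if oligomeric binders were measured on densely coated surfaces.

Binding to the unrelated proteins suggests stickiness. A clone that binds lysozyme, with the unrelated proteins and parent scaffold negative, can proceed to assay development.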